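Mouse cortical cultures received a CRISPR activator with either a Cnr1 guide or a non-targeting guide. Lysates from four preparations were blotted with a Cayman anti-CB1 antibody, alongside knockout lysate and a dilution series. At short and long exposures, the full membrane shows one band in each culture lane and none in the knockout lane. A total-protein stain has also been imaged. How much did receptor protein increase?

Within the linear range, a band's background-subtracted signal is S = kLc, where k is detection efficiency, L is the amount loaded and c is the abundance of that protein form. Dividing by the lane's total-protein signal removes L. Dividing again by the control mean removes k and leaves the fold change, F.

Trouble arises when a gene yields several bands that respond differently. If only a fraction f of the control signal responds, the sum changes by 1 + f(F − 1). With the Immunogenes CB1 antibody, for example, activation in mouse neurons can raise a faint ~45 kDa band two- to fivefold while the dominant ~33 kDa band stays level, even though both depend on the gene. Results vary among labs, so check that pattern if you use that reagent.

Here there is only one band, so the band and the sum are the same measurement. Proceed as usual. Confirm linearity from the dilutions, normalize the band to total protein, divide by the control mean, and report the fold change with its uncertainty across preparations.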